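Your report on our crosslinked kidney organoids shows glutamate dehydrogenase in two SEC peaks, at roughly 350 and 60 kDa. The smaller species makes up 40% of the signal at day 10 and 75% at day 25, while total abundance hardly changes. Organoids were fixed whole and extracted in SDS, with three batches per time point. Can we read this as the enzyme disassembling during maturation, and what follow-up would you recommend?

Not yet. My first suspicion is weaker crosslinking at day 25. The peaks fit the hexamer and monomer, but SDS dissociates any hexamer that was not covalently trapped. Larger, denser organoids with more extracellular matrix can fix less completely, giving exactly this shift at constant abundance. Three batches would reproduce that bias too. The enzyme also sits in the mitochondrial matrix, where even heavy formaldehyde fixation can fail to hold some complexes together, so the monomer could be artefactual at both ages.

Check the existing data first. Compare the assembled fraction of stable complexes at both ages, especially ones in or facing the mitochondrial matrix, such as HSP60 and ATP synthase, plus the proteasome. If they also shift, fixation is the likely explanation. If the mitochondrial controls stay assembled at both ages, a change specific to glutamate dehydrogenase becomes credible. An intact proteasome alone cannot establish that. Also blot the insoluble pellets, since poorer recovery of crosslinked material could contribute.

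Next, fix both ages whole and as small fragments, using half, the same and twice your current crosslinker concentration, with matched tissue mass per volume and timing. Include an unfixed control and avoid heating formaldehyde-fixed extracts. If the age difference shrinks with better access or more crosslinker, adopt those conditions. Persistent monomer could still reflect poor crosslinking.

For an independent test, run blue native PAGE or native SEC on unfixed, mildly solubilised material and blot for the enzyme. Measure activity per amount of enzyme alongside, remembering that ADP and GTP regulate it. More monomer at day 25 under native conditions, with control complexes intact, would support disassembly.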